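**When a coefficient measures supply**

A person who keeps choosing the poorer of two options looks, at a glance, like a keen explorer. Yet if the rewards have just been reversed, the poorer option is the old favourite, and habit alone produces those choices. People with stronger habits earn higher exploration scores without exploring more.

In general, a score with two contributors cannot tell us which of them differs between groups.

**Worked case**

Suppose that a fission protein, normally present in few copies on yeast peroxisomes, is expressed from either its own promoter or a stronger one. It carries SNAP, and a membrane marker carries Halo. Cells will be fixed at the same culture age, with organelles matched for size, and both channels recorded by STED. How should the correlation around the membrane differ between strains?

The manipulation changes how much signal there is, while the score is meant to describe its pattern. Weak signals contain proportionally more noise, and independent noise lowers correlation.

Copy number thus stands where habit stood. If the proteins share domains at all, expect the stronger promoter to raise r, probably because detection depends less on chance. For illustration, with a noiseless marker, a true correlation of 0.6 reads as 0.3 when only a quarter of the partner's variance is real. The rise could be mistaken for concentration-dependent assembly.

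A sparse STED image may locate the protein yet be unsuitable for correlation, and raising expression need not cure this. Keep Halo and STED for the marker, since Halo labels more densely than SNAP. Replace the fission protein's tag with GFP and record it confocally in both strains. Test the native-promoter strain first for reproducible profiles, then measure along the STED outline and plot r against GFP intensity.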